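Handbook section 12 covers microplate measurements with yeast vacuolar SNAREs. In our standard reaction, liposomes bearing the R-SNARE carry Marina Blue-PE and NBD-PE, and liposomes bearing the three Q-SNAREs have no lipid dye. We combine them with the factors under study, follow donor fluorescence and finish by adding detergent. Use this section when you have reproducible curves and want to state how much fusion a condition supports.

Donor fluorescence rises whenever the dyes move apart, whether through fusion or transfer between membranes. With vacuolar SNAREs, the rise can depend on which population is labeled, and repeating one arrangement hides this.

1. Prepare labeled and unlabeled versions of both populations, so that either can supply the dyes.
2. Match lipid concentration, size, protein incorporation and dye spectra, because batch differences can mimic asymmetry.
3. Run labeled R with unlabeled Q beside labeled Q with unlabeled R for every condition, across independent preparations. This is the decisive comparison.
4. Calibrate donor quenching against dye density in each membrane, because the detergent value does not represent complete fusion.
5. Report each orientation. If they differ beyond preparation variability, quote neither one nor their mean as fusion extent, since no general correction exists.
6. Confirm fusion by leakage-protected content mixing, because matching lipid signals are insufficient. Reverse those probes too. Evidence for content asymmetry comes from one probe pair with neuronal SNAREs, so test whether it occurs here.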